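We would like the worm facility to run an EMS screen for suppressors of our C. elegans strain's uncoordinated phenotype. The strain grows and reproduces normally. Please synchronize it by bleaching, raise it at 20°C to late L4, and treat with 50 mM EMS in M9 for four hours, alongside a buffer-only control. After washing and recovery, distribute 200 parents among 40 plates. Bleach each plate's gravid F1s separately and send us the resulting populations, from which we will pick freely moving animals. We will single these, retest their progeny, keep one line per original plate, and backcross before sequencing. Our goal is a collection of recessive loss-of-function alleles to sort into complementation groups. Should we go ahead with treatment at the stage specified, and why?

What matters to me about the stage is which germ cells will meet the EMS. A late L4 hermaphrodite is making sperm and holds a large pool of cells that will become oocytes. Treating then damages many genomes independently, so each F1 should carry its own set of heterozygous mutations. Much younger larvae have few germ cells, which would multiply after treatment and give repeated copies of fewer mutations. Older adults already contain embryos and have used part of their brood.

That reasoning depends on your strain having an ordinary germline at late L4. Some uncoordinated strains develop slowly or have small broods, but yours grows and reproduces normally, so I see no reason to shift the timing. The buffer control will help separate any harm from handling from the effects of EMS.

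Next I check that you will receive the right generation. A recessive suppressor is hidden in the heterozygous F1, but about a quarter of that animal's self progeny will be homozygous. Bleaching gravid F1s releases exactly those F2 embryos and destroys the mothers, so you will be screening animals that can show suppression. Any original parents still on the plate should contribute few embryos by then. Suppressors masked by maternal product would be missed, as would lethal ones, but those are limits of an F2 screen that changing the treatment stage would not remove.

I also wonder whether pooling five parents per plate could inflate a complementation group with siblings. It won't, because the plates are bleached separately and you keep only one line from each. Retesting progeny removes animals that merely happened to move well, and backcrossing gives you the chance to recognize dominant suppressors before sorting the rest.

I can't predict the yield, since that depends on how many genes can suppress this phenotype when lost, but I am confident the design suits your goal. Yes, go ahead with treatment at late L4 as written.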